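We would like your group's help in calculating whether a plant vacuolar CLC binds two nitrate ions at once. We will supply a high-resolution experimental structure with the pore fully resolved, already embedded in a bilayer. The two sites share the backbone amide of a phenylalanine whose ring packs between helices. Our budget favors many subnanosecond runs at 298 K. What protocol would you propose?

An unreliable starting model is the common fear with plant transporters, but your resolved pore puts that aside.

The harder matter is that you will change a site's contents faster than its supporting structure may respond. A tightly packed group can prefer one orientation when a site is full and another when it is empty, yet seldom switch during a run. Even an accurate starting structure is then wrong for some windows.

Your phenylalanine could behave this way, as F357 does in simulations of bacterial CLC-ec1 with chloride. If so, steering nitrate alone might wipe out a genuine two-ion minimum. We would test that suspicion by following every lining residue's torsions across preliminary windows.

Because a buried ring can dictate the ion map through its coordinating amide, we propose a separate umbrella map for each slowly exchanging rotamer, taking the angles from your protein's trajectories. Each nitrate would be biased axially at 0.5 Å spacing and 20 kcal/mol/Å², with the dihedral restrained just enough to stay in its basin. We would then fix the occupancy at zero, one and two nitrates and profile the torsion in 10° windows. You would receive the maps labeled by rotamer, along with a check that any occupancy a rotamer stabilizes also favors that rotamer.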